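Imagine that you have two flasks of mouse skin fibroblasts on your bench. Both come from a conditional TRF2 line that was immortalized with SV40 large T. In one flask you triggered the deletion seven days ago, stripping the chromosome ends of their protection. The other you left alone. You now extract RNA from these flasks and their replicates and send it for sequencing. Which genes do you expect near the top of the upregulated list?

Notice that nobody removed the p53 gene. Large T only restrains the protein, and persistent alarms from so many chromosome ends probably activate enough of it to drive transcription. Call these cells p53-null and you could miss a leading hit. Predict that Cdkn1a and other p53 targets rise and that growth stops. Limited evidence supports that direction, without fixing its size. Then test your ranked genes against the Hallmark p53 set, and inspect Mdm2 and Gdf15, before you explain any result by saying that p53 was off.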